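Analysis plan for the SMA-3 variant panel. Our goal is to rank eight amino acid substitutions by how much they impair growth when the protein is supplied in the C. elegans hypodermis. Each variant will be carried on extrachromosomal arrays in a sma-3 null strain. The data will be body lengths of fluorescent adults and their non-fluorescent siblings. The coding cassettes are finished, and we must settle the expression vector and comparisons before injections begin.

The natural first move is to put every variant behind rol-6 or dpy-7. However, these collagen promoters can give no length rescue with a normal Smad, despite being active in the hypodermis. Harmless and damaging substitutions would then look identical. We will therefore proceed as follows.

1. We will use elt-3, first comparing its wild-type rescue with that from the native promoter. We expect incomplete recovery.
2. Because support for this choice is limited and varies between labs, our pilot will also include a collagen driver.
3. If hypodermal expression alone is ineffective, we will supply wild-type SMA-3 from the pharyngeal drivers myo-2 and marg-1, with and without the hypodermal construct. Extra growth would suggest a hypodermal contribution and argue against abandoning that tissue.
4. We will found several lines per construct from fluorescent larvae, and measure at 96 and about 120 hours after egg laying at 20°C. The later reading, when all are laying, will be primary.
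5. Each line's score will be 100 × (transgenic mean / sibling mean − 1).

Variants will be ranked only after the wild-type control rescues reproducibly in the same design.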